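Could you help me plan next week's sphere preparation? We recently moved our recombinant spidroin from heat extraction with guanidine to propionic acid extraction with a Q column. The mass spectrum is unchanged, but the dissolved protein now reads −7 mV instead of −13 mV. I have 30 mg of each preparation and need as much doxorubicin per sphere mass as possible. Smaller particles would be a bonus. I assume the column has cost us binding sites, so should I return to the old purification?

Hold off on switching back. Your readings describe the protein before assembly, and the order can flip once it forms spheres. The new material might bind upward of half again as much doxorubicin. That expectation rests on limited evidence from a single silk, so check yours as follows.

On Monday, record circular dichroism spectra at about 1 mg/ml, looking for extra beta-sheet in the acid stock. Salt out equally concentrated samples with ten volumes of 2 M potassium phosphate, pH 8.

On Tuesday, take the key reading, the washed spheres' zeta potential in 10 mM NaCl, and submit samples for electron microscopy. Set up overnight tubes containing 1 mg of spheres and 1 ml of 25 µg/ml doxorubicin, with rhodamine B tubes as net-neutral controls.

On Wednesday, subtract the micrograms left in each supernatant from 25 to get loading per milligram. If the acid spheres lead, keep that stock untreated and test release.

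To shrink them, try diluting the silk first. Reprecipitation followed by guanidine thiocyanate also reduces size, but whether the loading advantage survives is untested.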